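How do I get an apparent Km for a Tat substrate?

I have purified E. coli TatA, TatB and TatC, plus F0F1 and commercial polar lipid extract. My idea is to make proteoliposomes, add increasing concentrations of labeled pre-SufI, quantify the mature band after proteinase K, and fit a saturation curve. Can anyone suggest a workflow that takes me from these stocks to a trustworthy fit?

You need one more ingredient before you will have rates to fit: MPIase purified from E. coli. This glycolipid appears to capture precursors ahead of TatC, and your mixture will be practically inactive without it. Switching to an extract of active membranes won't solve that. You also need to count protected pre-SufI, because nothing in your mixture cleaves the signal.

Start by sonicating 13 mg of polar lipids at 20 mg/mL in 50 mM HEPES-KOH (pH 7.5) containing 1 mM dithiothreitol. Give them 15 minutes on ice in 5% octyl glucoside, then 30 minutes of stirring at 4°C with 200 mg of Bio-Beads SM-2. Add F0F1 to 1 µM, TatB and TatC at 100 µg apiece, and 100–1,000 µg of TatA. After at least three hours of mixing at 4°C, discard the beads and collect the vesicles at 170,000 × g for an hour.

Meanwhile, make phospholipid donor liposomes with MPIase and dioleoylglycerol. Donor content is the target divided by the donor's phospholipid share, so a 5% target needs 5%/0.2 = 25% of each. Combine four parts proteoliposomes with one part donor, freeze-thaw-sonicate three times, and extrude through 0.4 µm pores.

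Assay at 37°C for 45 minutes with precursor, 1 mM each of ATP and MgSO4, and ATP regeneration. Follow with proteinase K (0.5 mg/mL, 25°C, 20 minutes), precipitate with trichloroacetic acid, and run your gel. The transported fraction is protected signal over input after correcting for loading.

Protection should vanish with dioleoylglycerol-only donors, no TatABC, no F0F1, a protonophore, detergent during digestion, or twin-lysine SufI. Don't substitute pelleting, since that mutant still binds.

Finally, find the linear time range, convert fractions to amounts per minute, and fit v = Vmax[S]/(Km + [S]). Signals will be weak. The MPIase dose comes from one lab and isn't a proven optimum, so check whether changing it shifts your Km.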